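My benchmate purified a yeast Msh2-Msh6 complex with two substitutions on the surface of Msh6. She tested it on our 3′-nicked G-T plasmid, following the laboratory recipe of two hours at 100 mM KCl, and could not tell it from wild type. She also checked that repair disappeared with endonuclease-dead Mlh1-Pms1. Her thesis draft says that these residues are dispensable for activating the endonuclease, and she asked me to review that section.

The conclusion goes beyond the experiment. An activation defect can be entirely invisible at 100 mM KCl and severe at 140 mM. Her dead-enzyme control shows that repair passes through Mlh1-Pms1, which remains true when a forgiving buffer lets an impaired Msh2-Msh6 do the job. What she most needs is a second salt concentration, and I suggested this repeat.

First, she should multiply the salt concentration of every addition by its volume, sum the products and divide by the reaction volume at each stage. For example, 2 µL of protein stored in 200 mM KCl adds 20 mM to a 20 µL reaction. All tubes being compared need equal totals.

Second, she should verify that leaving out Mlh1-Pms1 still removes most repair, adjusting Exo1 from about 0.2 nM with 5 nM DNA. Too much Exo1 bypasses the endonuclease.

Third, she should hold DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC at 30 °C for ten minutes with ATP, 4–5 mM magnesium and 0.5 mM manganese, and then supply the other proteins.

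Fourth, and above all, she should put mutant beside wild type at both 100 and 140 mM total KCl. Should wild type falter, she should step down to the highest concentration it fully tolerates. That check matters because the choice of 140 mM rests on little evidence.

Fifth, she should run thirty-minute nicking reactions at identical totals without Exo1, RPA or polymerase, separate the DNA on a denaturing gel and probe the nicked strand.

Finally, she should report (mutant − background)/(wild type − background) for each assay and concentration, using three or more experiments. If it drops at higher salt, the mutant has a salt-sensitive defect. If it stays near one, she still needs a mutation rate measurement before calling the mutant proficient, since even a complex unable to form sliding clamps can activate nicking.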